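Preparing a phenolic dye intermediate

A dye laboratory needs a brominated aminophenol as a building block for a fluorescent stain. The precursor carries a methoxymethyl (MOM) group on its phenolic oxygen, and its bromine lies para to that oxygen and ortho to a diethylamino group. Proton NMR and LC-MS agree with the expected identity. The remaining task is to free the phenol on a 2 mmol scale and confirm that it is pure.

Most chemists would reach for HCl in methanol. On a ring this electron-rich, however, HCl can remove the bromine or replace it with chlorine. The likely reason is that acid makes bromination reversible, and chloride turns the released halogen into a chlorinating mixture. Before adjusting time or temperature, change the acid to HBr, so that the released halogen is Br₂ and can restore the desired compound.

Dissolve the free base in 20 mL of dry methanol and cool to −60 °C. Slowly add 0.60 mL of acetyl bromide, about 4 equivalents, which generates HBr exothermically. Stir cold for 30 minutes, then at room temperature for about 12 hours. Confirm conversion and evaporate under vacuum, without aqueous workup, to obtain the hydrobromide. Establish its stoichiometry by halide analysis before calculating the yield.

The supporting evidence is narrow, so try a small portion first. Search its LC-MS for ions 78 units (debromination) and 44 units (chlorination) below the product's ⁷⁹Br ion. Proton NMR can mislead because the chloride shares the product's aromatic splitting pattern.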